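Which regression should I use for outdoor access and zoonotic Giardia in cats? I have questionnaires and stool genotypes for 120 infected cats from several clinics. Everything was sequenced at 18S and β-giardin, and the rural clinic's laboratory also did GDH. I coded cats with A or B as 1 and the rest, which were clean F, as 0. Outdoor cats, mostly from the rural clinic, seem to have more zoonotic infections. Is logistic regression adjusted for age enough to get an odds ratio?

Only your rural samples were tested at GDH, and that clinic also supplied most of the outdoor cats. This alone could create your association. In a mixed infection, 18S and β-giardin can both amplify F cleanly and miss B, which GDH may pick up. Your outdoor cats therefore had more opportunity to be scored 1.

Repair the outcome before modelling. Put all extracts through the same panel, including GDH, and consider assemblage-specific PCRs because GDH often fails. The pattern of bias rests on sparse data, so verify your primers using A and B diluted into F DNA.

Assign 1 for a dependable A or B result anywhere, repeating any surprising calls. Assign 0 only where assays capable of finding both in mixtures worked and found neither. All remaining cats are undetermined, including those with just two matching F sequences.

Tabulate minimum zoonotic frequency and undetermined numbers by outdoor access. Then fit your regression, accounting for clinic, and see whether the conclusion survives recoding the undetermined cats either way within each exposure group.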